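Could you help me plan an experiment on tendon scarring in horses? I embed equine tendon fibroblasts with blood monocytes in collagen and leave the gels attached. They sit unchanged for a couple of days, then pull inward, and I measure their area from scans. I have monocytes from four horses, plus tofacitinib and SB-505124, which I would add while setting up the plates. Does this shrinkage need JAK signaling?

Your most important addition is a set of gels that stays drug-free for the first day. In fibroblast–monocyte gels, tofacitinib given at setup can leave contraction intact even though the same dose at 24 h largely prevents it. TGF-β receptor blockade can behave the opposite way. Dosing everything at setup could therefore make you dismiss JAK wrongly.

1. Scan an untreated pilot to establish when your gels start moving. The evidence for 24 h is thin and may not transfer to horse tendon cells, so stagger additions across the lag you find. The times below assume onset near 48 h.
2. Cast 250 µL gels without drug in 48-well plates, starting with about 200,000 fibroblasts and one million monocytes each. After 1 h at 37°C, add 750 µL medium and start the clock.
3. For each horse, prepare triplicate vehicle, early and delayed groups. Add fibroblast-only gels, which should stay spread, and co-cultures given 5 µM SB-505124 at 0 h as an inhibition control.
4. Give tofacitinib to the early group at 0 h and the delayed group at 24 h. Adding 10 µL of 100 µM gives about 1 µM, counting the gel. Match vehicle in the other groups each time, and keep the existing medium because it holds the secreted signals.
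5. Scan daily, checking that vehicle gels have not moved before the delayed dose.
6. At 72 h, calculate 100 × (uncontracted area − final area) / uncontracted area. Compare means paired by horse, with delayed versus vehicle as your main test.

If neither schedule works, verify phospho-STAT3 suppression in spare gels, using an antibody that recognizes the horse protein, before accepting the negative. A group dosed at both times helps separate fading drug activity from an effect of early exposure, but it cannot replace the delayed group.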